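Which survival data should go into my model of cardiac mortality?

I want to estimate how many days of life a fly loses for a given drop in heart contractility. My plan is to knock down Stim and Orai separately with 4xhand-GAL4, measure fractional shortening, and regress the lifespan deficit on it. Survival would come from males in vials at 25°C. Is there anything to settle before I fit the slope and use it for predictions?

Best answer: Yes, those deficits would inflate your slope. Both knockdowns damage the wings with this driver, and carrying the damaged wings causes much of the early death in males. Remove the wings from knockdowns and controls at eclosion, and expect the deficits to fall by more than half. Cross-check with tinC-GAL4 before calling the remainder cardiac. It spares the wings and costs far less lifespan despite worse contractility. Collect clipped cohorts with both drivers, and fit only deficits measured against clipped controls with the same driver.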